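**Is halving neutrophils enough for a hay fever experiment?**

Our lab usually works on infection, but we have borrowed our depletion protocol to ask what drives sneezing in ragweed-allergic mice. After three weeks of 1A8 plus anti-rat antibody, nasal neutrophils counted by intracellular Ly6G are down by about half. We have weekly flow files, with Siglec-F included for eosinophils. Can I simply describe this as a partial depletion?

**Best answer:** First divide your neutrophil gate by Siglec-F, which also marks some nasal neutrophils. Prolonged treatment can remove these more consistently than the negative cells, so "half" could mean that one population nearly vanished while the other stayed. For each population and week, report 100 × (1 − mean treated count / mean same-week allergic isotype count). Your sneezing data cannot rule out a role for whichever persisted. Support for this pattern is thin, comes from infection and differs between labs, so let your own files show whether it holds in allergy.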